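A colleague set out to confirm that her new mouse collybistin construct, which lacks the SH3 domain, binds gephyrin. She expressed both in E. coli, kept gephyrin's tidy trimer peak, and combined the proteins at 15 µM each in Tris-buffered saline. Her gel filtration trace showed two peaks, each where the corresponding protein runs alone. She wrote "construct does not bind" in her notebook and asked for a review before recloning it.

That verdict could condemn a working construct. Even without SH3, collybistin forms no column-stable complex with isolated trimers in plain buffer. She should repurify gephyrin and also keep the higher oligomers near 1.2 MDa. She should then incubate each pool with collybistin for 30 minutes on ice, with and without Folch brain lipids dissolved in 1% dodecyl maltoside, using about 17 µM of each protein and lipid. Lipid runs need 0.01% detergent in the column buffer. Either oligomers or lipid should give a void complex, and both together the most. Matched single-protein runs and gels will check it.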